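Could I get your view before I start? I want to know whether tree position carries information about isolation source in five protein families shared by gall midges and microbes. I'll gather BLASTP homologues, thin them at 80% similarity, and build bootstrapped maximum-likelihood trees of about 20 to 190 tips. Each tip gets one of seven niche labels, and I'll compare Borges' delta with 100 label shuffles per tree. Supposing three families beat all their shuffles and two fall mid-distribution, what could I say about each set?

Let's imagine that the shuffles behaved perfectly and we still drew the wrong conclusion. Shuffling preserves each tree and its label frequencies, so it tests whether labels are arranged nonrandomly. It cannot tell us why.

One cause could be vertical inheritance, since relatives often share both genes and habitats. That is quite likely to contribute, even after thinning. But we are asking whether tree position carries information about source, and inherited habitat is a legitimate way for it to do so. It would only mislead us if we went on to claim horizontal transfer within niches.

Another cause could be database sampling, with many nearly identical isolates from one survey sharing a label. Thinning at 80% removes most of that repetition. Broader collection biases remain, so our conclusion applies to the sampled homologues, but redundant isolates are unlikely to explain three positive families.

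We could also overread the negatives. With 20 tips and seven labels, we have only about three tips per label, and a moderate association could easily be missed, especially on a poorly resolved tree. Near 190 tips, a mid-distribution result is much better evidence against a strong association.

For the three families that beat every shuffle, we can say that tree position carries information about isolation source: related sequences share niches more than expected by chance. Each has a permutation p of about 1/101, or 0.01, which is the smallest that 100 shuffles can give. That alone does not identify transfer or the midges' donor. For the other two, we can say that no phylogenetic signal in source was detected, giving their tip counts and stopping short of claiming that none exists. We should judge each delta against its own shuffles, since raw values are not directly comparable across such different trees. The plan is sound for this question.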